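A cell given far more of a protein than it normally holds may stop showing the differences that we want to measure.

Pharmacologists meet this with P2Y1, a receptor that sometimes switches on unprompted. Numerous copies recruit the partner protein arrestin without any stimulant, leaving little response for a drug to add. Diluting the receptor DNA uncovers the response.

Cell biologists meet it when a strongly expressed target resists a protein that should trigger its destruction. The cell's clearance capacity is probably exceeded, and expressing less target exposes the degradation.

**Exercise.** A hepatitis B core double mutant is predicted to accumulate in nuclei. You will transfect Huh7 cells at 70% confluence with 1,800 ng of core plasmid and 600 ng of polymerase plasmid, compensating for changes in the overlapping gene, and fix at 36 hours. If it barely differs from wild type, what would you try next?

**Solution.** As with the receptor and the target, look for whatever is plentiful enough to mute the comparison. Here that is polymerase, at 1:3. In these cells it tends to restrict core to the cytoplasm, by an unproven mechanism, so you might reject a correct prediction.

Dilute the helper to below one-fifth of the core plasmid's mass. Leave core at 1,800 ng and test 250, 125, 60 and 0 ng of polymerase, replacing the remainder with empty vector. A masked phenotype should strengthen down the series. Wild type may be nuclear too, so put it through the same doses, timing and antibody, and check by Western blot that both express similarly.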